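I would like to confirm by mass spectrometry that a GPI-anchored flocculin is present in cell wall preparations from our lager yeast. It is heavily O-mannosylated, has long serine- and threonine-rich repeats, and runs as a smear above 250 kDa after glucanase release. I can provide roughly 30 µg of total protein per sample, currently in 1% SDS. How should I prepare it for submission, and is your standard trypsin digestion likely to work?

Trypsin alone may identify it through the less glycosylated N-terminal domain, but expect little coverage of the repeats. I would submit it as a gel slice, which also deals with the SDS.

1. Reduce and heat the sample, dilute to 0.5% SDS or less, add NP-40 to 1%, and treat with PNGase F. This removes N-glycans only, so the smear will probably persist.
2. Run two lanes of about 15 µg roughly 1 cm into a low-percentage gel and stain with colloidal Coomassie.
3. Excise each whole region, including just below the well, since mannoproteins stain poorly.
4. Request trypsin for one and chymotrypsin for the other, with variable hexose on serine and threonine and asparagine deamidation in the search.

Include your strain's flocculin sequences, especially Lg-Flo1, which an S288C database lacks, and name the glucanase used.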